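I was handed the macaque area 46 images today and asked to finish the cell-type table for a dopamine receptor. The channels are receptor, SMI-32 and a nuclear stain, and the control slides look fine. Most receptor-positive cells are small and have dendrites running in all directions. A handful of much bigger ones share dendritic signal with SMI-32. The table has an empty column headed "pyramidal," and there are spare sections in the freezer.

I am tempted to enter the big cells, since most SMI-32 neurons are pyramidal. But I selected these by a receptor that seems to favor interneurons, and SMI-32 also stains some large multipolar cells that are probably interneurons. My whole handful could be that kind. Even "putative" would claim too much, so I will enter them as undetermined.

I need their shapes first. I will follow the dendrites through confocal stacks, looking for a pyramidal soma with a dominant trunk toward the pia. Several equal, radiating branches will count as multipolar.

I also need independent evidence, so I will stain spare area 46 sections for receptor plus neurogranin. I will keep the receptor protocol and make sure the big cells still show before trusting any absence of overlap.

If both tests say pyramidal, I can fill the column. If both say otherwise, I will write "multipolar, probably interneurons" and try GAD67. A disagreement stays unresolved. The precedent for this is thin, so I should let these sections decide.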